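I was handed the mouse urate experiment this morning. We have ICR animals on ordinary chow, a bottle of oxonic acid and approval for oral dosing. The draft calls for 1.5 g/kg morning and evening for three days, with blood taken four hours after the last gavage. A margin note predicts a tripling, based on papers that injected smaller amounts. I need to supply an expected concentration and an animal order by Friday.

I can't justify that tripling, because an effect size only transfers when species, strain, route, dose, duration, purine intake and sampling time match. For our schedule, my working treated-to-saline ratio should be about one. Enough uricase seems to stay active to keep clearing urate.

How could I get a rise? Putting 1.5 g/kg inosine into every dose supplies a precursor, though I should expect only around 120 µM, barely a normal human level. Alternatively, a week of oral potassium oxonate alone at 250 mg/kg daily can work in male Kunming mice. That comes with kidney injury, which I would have to assess, and I don't know the fold rise or best bleed time.

The evidence is thin and labs get different answers, so Friday's order will cover just a pilot. I'll run saline, inhibitor, inosine and both together, sampling at roughly one, two, four and eight hours to catch any early peak. Then I'll size the real experiment from the difference between the combination and inhibitor alone.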